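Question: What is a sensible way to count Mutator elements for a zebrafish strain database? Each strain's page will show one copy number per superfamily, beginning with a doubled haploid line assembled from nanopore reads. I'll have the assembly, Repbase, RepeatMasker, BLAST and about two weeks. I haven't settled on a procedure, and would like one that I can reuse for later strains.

Best answer: Uncollapsed haplotypes often inflate copy numbers, but a doubled haploid spares you that. The weak point is how a sequence comes to be called Mutator, since the quickest method accepts a label already stored in a library. With stored labels, errors don't cancel as the count grows. Each is multiplied by the number of matches, and returns whenever the library is reused.

RepeatMasker would do that multiplying for you, starting from Repbase's zebrafish Mutator entries, for which transposase support is lacking. Every strain page could advertise thousands of copies, and their agreement would look like confirmation. Raising the score threshold would not fix it.

Make the procedure validate families by their catalytic domain first and count second. Use RepeatMasker to learn which consensuses contribute, and translate those in six frames. Compare them with a separate, trusted collection spanning the Mutator clades and the related hAT and P elements. Add candidates to a curated DDE alignment, keeping those whose three catalytic residues and conserved blocks fall into place. Families without a transposase stay unconfirmed unless their termini and target site duplications link them to one you have kept. Look for missed families with tBLASTn, one query per clade, and hold them to the same standard.

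Publish the insertions from validated families, or "none confirmed" with the raw number footnoted. If the two weeks run out before the checks are done, mark the Mutator count as unverified.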